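Co-transfection is meant to make cultured cells express several plasmids at once. With three or more, many cells showing one marker fail to express the rest, for unknown reasons. Including them understates output per complete cell, so each plasmid needs its own reporter. More generally, success on a convenient measure doesn't establish the coverage you need.

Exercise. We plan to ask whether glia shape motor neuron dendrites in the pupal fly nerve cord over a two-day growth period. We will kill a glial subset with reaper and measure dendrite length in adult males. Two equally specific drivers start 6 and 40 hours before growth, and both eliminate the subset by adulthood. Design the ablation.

Solution. Success is documented only after the period of interest, and targets still present can sustain their function. Adult loss is like the single marker, and persisting glia are like the partly expressing cells: they would make the glial contribution look too small. The resemblance is one of logic only, and here coverage must be followed over time.

In the pupal brain, hid can leave half of the targeted neurons' membrane signal after 50 hours, although adults lose 95%. Reaper in glia may differ. Therefore coexpress membrane GFP with each driver and image at the beginning, midpoint and end of growth. Calculate R, mean GFP divided by mean neuropil stain, and then loss as 1 − R(ablated)/R(control), using stage-matched averages. Adopt the driver with the greatest loss during growth that keeps the cord intact.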